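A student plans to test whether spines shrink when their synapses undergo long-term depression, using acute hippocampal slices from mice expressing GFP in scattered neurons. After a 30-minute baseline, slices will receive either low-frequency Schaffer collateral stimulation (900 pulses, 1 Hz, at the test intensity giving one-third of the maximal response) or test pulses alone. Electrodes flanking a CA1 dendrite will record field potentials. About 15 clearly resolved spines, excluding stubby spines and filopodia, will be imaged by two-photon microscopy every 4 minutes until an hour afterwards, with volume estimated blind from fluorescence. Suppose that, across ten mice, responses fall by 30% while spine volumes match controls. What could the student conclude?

The interpretation depends on whether the imaged spines belong to the synapses that were depressed. The field potential sums responses from activated synapses on many cells, whereas GFP labels spines regardless of whether their axons were stimulated. Flanking the dendrite with electrodes shows that LTD occurred nearby, but does not identify the spines involved.

This would matter little if most spines received the stimulation. However, one-third of the maximal response does not mean one-third of the synapses, because even the maximal response recruits only part of the input. A CA1 cell has many thousands of Schaffer synapses, and a modest stimulus probably activates tens to hundreds of them. A rough expectation is therefore a few percent, perhaps a tenth, unless the dendrite lies right beside the stimulating tip.

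At 5%, a sample of 15 spines would contain about one stimulated spine, and nearly half of such samples would contain none. If every stimulated spine shrank by 30%, mean volume would fall by only 1.5%, well within ordinary fluorescence fluctuations. Ten mice would supply just seven or eight relevant spines, unidentified among 150. Shrinkage spreading to neighbours could enlarge the signal, but you cannot assume it does. Excluding stubby spines and filopodia is a much smaller concern, since it mainly limits which spine types the result covers.

The student could conclude that the protocol produced LTD without detectable, widespread shrinkage of nearby spines. They could not conclude that depressed synapses keep their size, because matching averages are likely even if those spines shrink substantially. To answer that question, they should identify responsive spines by stimulus-evoked calcium signals, using a red indicator, and compare them with unresponsive neighbours. Alternatively, they could induce LTD at chosen spines by glutamate uncaging and follow both the uncaging-evoked current and volume at each.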